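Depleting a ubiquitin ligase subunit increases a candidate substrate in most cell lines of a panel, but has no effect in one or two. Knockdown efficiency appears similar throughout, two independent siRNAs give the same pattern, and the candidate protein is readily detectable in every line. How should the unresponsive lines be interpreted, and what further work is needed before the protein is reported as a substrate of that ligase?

The unresponsive lines most likely reflect context-dependent regulation and don't rule out a substrate relationship. Another ligase may dominate there, the degron may be mutated or lack a required modification, or the complex may already be inactive. Residual subunit could also suffice despite similar knockdown.

To distinguish these, compare cycloheximide chases in responsive and unresponsive lines, with and without depletion. If the candidate is already stable, check its degron and the expression and sequence of the ligase components, including any cullin scaffold. If it still turns over quickly, try a knockout or acute degradation of the subunit, then codepletion of any paralog.

A cullin missense variant may be harmless, but even a conservative one can sometimes weaken substrate recruitment while adaptor binding, Rbx1 binding and neddylation stay normal. If you find one, compare it with wild type at matched expression, testing whether it lowers the candidate and, after brief MG132 treatment, how much candidate the adaptor pulls down.

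Before calling the candidate a substrate, I'd want the following in one or two responsive lines:

- Depletion should lengthen its half-life, without an mRNA increase that explains the accumulation.
- An siRNA-resistant subunit should restore turnover, while an inactive or binding-defective mutant should not.
- The endogenous proteins should associate, and mutating the degron should prevent binding and stabilize the candidate. MG132, or MLN4924 for cullin ligases, helps capture the interaction.
- Ubiquitination should depend on the ligase, measured by denaturing pulldown after about four hours with 10 µM MG132.

Ubiquitination with purified components is the strongest evidence that the effect is direct. Report the whole panel, including the exceptions, which you needn't fully explain to publish.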